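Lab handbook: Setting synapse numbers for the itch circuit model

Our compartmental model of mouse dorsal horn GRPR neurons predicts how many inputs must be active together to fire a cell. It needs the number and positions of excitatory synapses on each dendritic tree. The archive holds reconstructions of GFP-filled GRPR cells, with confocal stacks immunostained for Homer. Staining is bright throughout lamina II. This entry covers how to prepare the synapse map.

1. Build the map from new tissue labelled with PSD95-tagRFP. Many excitatory synapses on GRPR neurons have barely detectable Homer, even when their neighbours stain brightly. Archive counts would give the model too few inputs, and there is no established correction factor.
2. Co-inject Cre-dependent PSD95-tagRFP and GFP AAVs into the lumbar cord of the GRPR driver line. Aim for sparse labelling, because totals require separable trees.
3. Give CreERT2 mice tamoxifen four to five days later to trigger recombination. Perfuse at about day 18 to allow expression.
4. Reconstruct only cells expressing both constructs, since a cell that missed the tag would appear to have no synapses.
5. Record every tagRFP punctum within spines and shafts, as both receive input. Check that most spines contain one.
6. Confirm that puncta face glutamatergic boutons, and compare spine density with GFP-only controls, because extra PSD95 can alter synapse size and number.
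7. Run the model over a range of totals around your count, since the tag is not proven to reveal every synapse.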